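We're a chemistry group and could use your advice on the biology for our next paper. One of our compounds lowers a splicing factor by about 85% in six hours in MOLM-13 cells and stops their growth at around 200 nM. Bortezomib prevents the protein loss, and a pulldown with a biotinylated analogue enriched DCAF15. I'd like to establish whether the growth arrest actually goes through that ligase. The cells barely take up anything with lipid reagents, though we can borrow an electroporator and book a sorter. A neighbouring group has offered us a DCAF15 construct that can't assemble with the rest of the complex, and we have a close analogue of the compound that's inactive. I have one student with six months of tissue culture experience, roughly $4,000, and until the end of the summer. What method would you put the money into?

I'd put it into a CRISPR knockout of DCAF15, made by electroporating Cas9 protein with synthetic guides. If the arrest goes through that ligase, the knockouts should keep the splicing factor and grow in your compound. I'd pass on the offered construct, because it must outcompete the normal protein and could protect cells just by sequestering compound or target.

Buy three guides against early coding exons and a control guide against a neutral site such as AAVS1. Start with 200,000 cells, 40 pmol Cas9 and 100 pmol guide per 20 µl reaction, and ask the electroporator's owner to supervise the first run. After three to five days, Sanger sequence the sites and estimate editing with ICE or TIDE, since DCAF15 antibodies are unreliable. Pools with over 70% frameshifts are good enough. If editing is poor, sort single cells and allow another month for clones. Freeze and test pools early, as DCAF15 loss may itself slow growth.

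Compare two independent knockout pools with the control in a six-hour blot and a 72-hour dose response, each repeated three times. Include your inactive analogue, indisulam as a known DCAF15-dependent control, and an unrelated drug such as cytarabine, whose potency shouldn't change much. Preserved protein and a shift of tenfold or more would be convincing. Preserved protein with unchanged arrest points to another target.

Allow roughly $1,200 for editing reagents, $600 for electroporation supplies, $300 for sequencing and $1,200 for assays and culture, leaving $700 for sorting or repeats. It should take six to eight weeks. If time remains, restoring sensitivity with guide-resistant DCAF15, delivered by a neighbour's lentiviral system, is the best addition.

One cheap extra is to grow a partly edited pool in 1 µM compound or DMSO for ten days and sequence again. Frameshifts taking over only with compound is strong evidence, even if the editing was mediocre.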